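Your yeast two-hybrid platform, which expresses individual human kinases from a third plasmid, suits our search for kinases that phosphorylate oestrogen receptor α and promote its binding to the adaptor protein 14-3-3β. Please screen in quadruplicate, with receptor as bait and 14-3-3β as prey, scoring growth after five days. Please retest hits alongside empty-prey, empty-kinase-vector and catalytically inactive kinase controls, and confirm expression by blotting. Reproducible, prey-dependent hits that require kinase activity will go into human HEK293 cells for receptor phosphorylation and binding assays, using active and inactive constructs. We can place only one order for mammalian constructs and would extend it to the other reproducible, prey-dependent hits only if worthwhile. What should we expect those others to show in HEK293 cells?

Those other hits would be ones that still grow with the inactive kinase, and it is tempting to assume they will do nothing to receptor phosphorylation in human cells. That depends on why they grow.

Direct activation of the reporter by the receptor is already excluded by prey dependence. Basal binding between receptor and 14-3-3β would appear with the empty kinase vector, so you can recognise that too. What remains are hits that need the kinase protein but apparently not its activity. The simplest explanation is that the kinase bridges or stabilises the pair. Many kinases bind 14-3-3 proteins through sites that yeast enzymes could phosphorylate, so one that also holds the receptor would bring bait and prey together even when inactive.

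That implies contact with the receptor, which is also what you would expect of a kinase docking on its substrate. Growth after five days is close to a threshold readout. If docking alone crosses the threshold, any extra binding caused by phosphorylation is invisible, and active and inactive versions look alike. A human kinase may also lack its upstream activator in yeast, in which case you would be comparing two effectively inactive proteins. Either way, the control shows that catalysis is unnecessary for yeast growth, without showing that the kinase cannot phosphorylate the receptor. HEK293 cells supply many of the missing activators, and your assays there measure phosphorylation directly, so a hidden difference could emerge.

Expect a mixture, with some hits acting only as scaffolds or failing to transfer, and a real chance that others increase receptor phosphorylation and binding more in their active form. I cannot predict the proportion, but I am fairly confident that excluding them risks losing kinases you want. With only one order available, extend it to the reproducible, prey-dependent hits that outgrow the empty-kinase-vector control, each as an active and inactive pair.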